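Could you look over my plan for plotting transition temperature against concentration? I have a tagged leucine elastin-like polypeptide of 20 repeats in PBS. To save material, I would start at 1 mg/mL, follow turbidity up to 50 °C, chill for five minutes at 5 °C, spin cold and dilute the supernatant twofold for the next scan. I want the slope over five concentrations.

Each point comes from dissolved chains assembling at a known concentration. However, one such tagged 20-mer stays aggregated after heating and brief chilling, unlike much longer versions. Your spin could therefore remove polypeptide and make every later concentration wrong. Labs differ on this, so check a trial cold pellet on a gel.

For stock above roughly 0.4 mg/mL, limit warm exposure, including bench time, and bath sonicate on ice before spinning cold. Measure the supernatant's concentration and confirm a size under about 10 nm by light scattering at 5 °C. Then scan five separate dilutions, once each.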